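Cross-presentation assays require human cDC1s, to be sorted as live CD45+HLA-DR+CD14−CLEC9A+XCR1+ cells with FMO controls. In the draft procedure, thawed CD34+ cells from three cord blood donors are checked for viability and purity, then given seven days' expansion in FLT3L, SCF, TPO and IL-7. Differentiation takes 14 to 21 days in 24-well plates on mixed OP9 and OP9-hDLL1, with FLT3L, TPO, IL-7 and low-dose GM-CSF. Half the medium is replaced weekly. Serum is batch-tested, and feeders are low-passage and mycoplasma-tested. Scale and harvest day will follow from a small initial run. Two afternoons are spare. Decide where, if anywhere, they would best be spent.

The starting cells are human cord blood CD34+ progenitors, the material for which expansion in FLT3L, SCF, TPO and IL-7 followed by OP9 coculture was designed. The differentiation step depends on FLT3L driving dendritic cell development and on Notch signalling favouring cDC1s, with low-dose GM-CSF supporting yield. The draft supplies all three, and mixing OP9 with OP9-hDLL1 moderates the Notch signal. Neither the species, the cell source nor the intended product departs from the conditions that make the method work.

The most plausible practical failures are poor progenitors, unsuitable serum and deteriorating feeders. Viability and purity checks after thawing address the first, batch testing the second, and low passage with mycoplasma testing the third. Weekly half changes are ordinary for this kind of culture, and any serious exhaustion of the medium or detachment of the stroma would be visible in the initial run.

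Identity at sorting is also well covered. Mouse feeders are excluded by human CD45 and HLA-DR, while CD14 exclusion removes monocyte-like cells. CLEC9A alone can include precursors, but requiring XCR1 as well selects differentiated cDC1s. XCR1 staining can be dim, which is the difficulty that the FMO controls address. Antibody bound to CLEC9A could matter if the assay specifically tested that receptor's handling of dead cells, but no such aim is stated, so there is no basis for redesigning the panel.

The real uncertainty is how many cells each donor will give, and when. Cord blood units vary, and the best harvest could fall anywhere between days 14 and 21. Those questions need weeks of culture, and the small initial run is already assigned to answer them. Two afternoons could neither predict its outcome nor test cross-presentation by cells that have not yet been made. Further reagent checks would repeat existing ones without changing the next step.

Neither afternoon needs to be spent on this procedure. Proceed with the draft as written, and let the initial run set the scale and harvest day.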